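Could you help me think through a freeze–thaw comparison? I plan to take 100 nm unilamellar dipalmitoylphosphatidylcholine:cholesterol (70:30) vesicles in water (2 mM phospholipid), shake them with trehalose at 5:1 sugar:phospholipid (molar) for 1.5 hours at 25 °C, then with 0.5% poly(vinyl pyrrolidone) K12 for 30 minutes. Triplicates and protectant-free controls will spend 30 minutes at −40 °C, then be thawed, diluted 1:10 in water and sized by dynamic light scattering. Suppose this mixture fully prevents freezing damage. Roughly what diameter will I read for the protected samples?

Dynamic light scattering measures diffusion and converts it to diameter using the solvent's viscosity, so additives matter if they thicken the liquid or change the particles. After dilution, you will have about 1 mM trehalose and 0.05% PVP, which together raise viscosity by roughly 1% or less. PVP K12 is a short chain only a few nanometres across, so it scatters little beside the vesicles, and any adsorbed layer would be thin. At these concentrations it is also unlikely to drive aggregation.

With freezing damage fully prevented, you should read about 100 nm, within a few nanometres of the unfrozen vesicles and with similar polydispersity.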